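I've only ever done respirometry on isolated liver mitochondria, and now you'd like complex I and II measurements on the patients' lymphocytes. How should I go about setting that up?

I'd use digitonin-permeabilized cells, because a blood sample yields too few mitochondria to isolate. The substrate logic is the same as for liver, but the signal is much smaller, so use a high-resolution instrument such as an O2k and practice on healthy donors first.

Take 20 to 30 mL of EDTA or heparin blood and start a Ficoll separation within two hours, at 400 g for 30 minutes at room temperature with the brake off. Expect 1 to 2 million mononuclear cells per mL of blood. Wash twice at 150 to 200 g to remove platelets, which also respire. The preparation includes monocytes, so use negative magnetic selection if you need pure lymphocytes.

Load about 10 million cells per 2 mL chamber in MiR05 at 37 °C. In a pilot run with rotenone, succinate and ADP, titrate digitonin in steps of 1 to 2 µg/mL. In mononuclear cells the response is biphasic and the peak dose tends to be too high, so test lower doses in separate runs of the full protocol below. Choose the one where state 3 and uncoupled rates for I plus II are both high and about equal, often 3 to 6 µg per million cells. Too little restricts ADP entry, while too much depresses first the uncoupled rate, then both. Set the dose on healthy donors, since a gap in patients may be real. Keep that lot and cell density throughout.

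For each sample, record routine respiration, then add 5 mM pyruvate, 2 mM malate and digitonin, allowing about 15 minutes before reading leak. Add 2.5 mM ADP and 10 mM glutamate for complex I-linked state 3, then 10 µM cytochrome c, where a rise above about 15% flags outer membrane damage. Follow with 10 mM succinate for I plus II, and FCCP in 0.25 to 0.5 µM steps to maximum. Then 0.5 µM rotenone gives the uncoupled complex II-linked rate, and 2.5 µM antimycin A gives the background to subtract. For coupled complex II respiration, omit FCCP. Wash thoroughly with ethanol afterward, since rotenone carryover mimics a complex I defect.

Run fresh cells in duplicate, with matched controls handled identically, and report rates per million cells. Freeze a spare pellet for citrate synthase and spectrophotometric complex I and II assays, which are also the better route if samples can't reach you the same day.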